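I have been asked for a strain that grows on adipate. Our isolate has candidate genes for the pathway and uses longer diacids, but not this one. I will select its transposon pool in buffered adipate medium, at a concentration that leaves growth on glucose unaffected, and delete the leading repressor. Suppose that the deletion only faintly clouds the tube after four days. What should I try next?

Toxicity is the obvious suspect, but the cells tolerate this dose when fed glucose.

What bothers me is that I would be choosing by share of a population that mostly cannot multiply. Against such a background, anything that creeps forward looks spectacular, and testing changes singly hides whatever needs two.

A faintly cloudy tube could thus agree perfectly with a top score. I would be wrong to dismiss the hit, since another repressor may still be holding back a different step. That explanation is tentative, and no deletion will supply a missing enzyme.

The partner could be only modestly enriched, and useless when deleted alone. I will screen pimelate, suberate and glucose too, and examine every regulator with adipate fitness above 1 and a t-score above 4. I want one that scores strongly on another diacid, not on glucose, and adjoins catabolic genes that score negatively there. Rather than await disappointment, I will build both in-frame singles and the double in the first round, and compare their growth curves with the parent's.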